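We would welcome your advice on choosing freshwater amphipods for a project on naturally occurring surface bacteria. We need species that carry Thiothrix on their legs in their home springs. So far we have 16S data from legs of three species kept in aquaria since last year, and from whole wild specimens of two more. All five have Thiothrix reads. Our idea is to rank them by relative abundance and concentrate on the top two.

That ranking could select two species with no Thiothrix on their legs in nature. Aquarium animals may have been colonized after collection, and reads from whole specimens may come from the gut. Both problems occur in fungus-farming ants. Their importance in your amphipods is something you will have to test.

Treat all five as unconfirmed and return to the springs. Preserve juveniles and adults immediately, drawing on several independent sites per species. Remove legs and guts with separate clean tools and sequence them as separate samples, without culturing. Sequence similarity cannot replace this dissection, because close relatives can occupy different compartments. Compare faint signals with blanks and a known wild carrier.

Choose species whose wild legs are consistently positive, even if Thiothrix is a minority of the reads. Drop those whose well-sampled wild legs are negative, however rich their aquarium samples are.

Also bring some animals from each collection home alive and retest their legs after several months. A change from negative to positive points to acquisition. Do this for each species, since one that keeps its native bacteria offers no guarantee about the rest.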